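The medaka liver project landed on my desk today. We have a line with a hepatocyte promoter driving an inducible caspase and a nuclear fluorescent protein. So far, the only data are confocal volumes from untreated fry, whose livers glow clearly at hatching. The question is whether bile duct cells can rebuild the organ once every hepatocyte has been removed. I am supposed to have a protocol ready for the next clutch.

First I need to know when this liver's developmental proliferation falls. A glowing organ may still contain immature cells that will express the caspase only after the drug is gone. Even a few percent left behind could expand, and I might credit their offspring to the ducts.

I will give untreated fry 48-hour EdU pulses at successive ages and find where the labeled fraction of hepatocytes drops. Then I will pilot one ablation before that age and one after it. The rule comes from zebrafish acinar cells, so it needs testing here, and I cannot borrow their dates.

I will sample 0, 2, 4, 6 and 8 days after washout, with EdU for the preceding 48 hours. The remaining fraction is treated volume divided by age-matched control volume. Days 2–4 will decide completeness, because debris is still clearing earlier and regrowth obscures differences later. Nuclear counts and qPCR for hepatocyte transcripts will back this up.

If dividing reporter-positive cells are common by day 4, I will start later. Extra drug cannot kill a cell that lacks the caspase.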